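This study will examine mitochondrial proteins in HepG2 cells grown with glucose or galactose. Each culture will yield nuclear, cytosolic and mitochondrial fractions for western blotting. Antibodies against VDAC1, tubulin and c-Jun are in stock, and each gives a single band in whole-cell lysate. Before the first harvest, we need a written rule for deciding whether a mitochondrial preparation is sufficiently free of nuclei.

We will purchase a histone H3 antibody and score nuclear carryover with it. The stocked c-Jun antibody cannot serve, however clean its lysate band, because HepG2 mitochondria contain c-Jun and Jun-D of their own and good preparations would fail.

With equal protein loaded, a preparation will pass when its mitochondrial lane shows enriched VDAC1, faint tubulin and little or no H3 after prolonged exposure, provided nuclear H3 is strong. Obvious mitochondrial H3 will prompt another low-speed spin. A Jun band alone will never trigger exclusion or further centrifugation.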